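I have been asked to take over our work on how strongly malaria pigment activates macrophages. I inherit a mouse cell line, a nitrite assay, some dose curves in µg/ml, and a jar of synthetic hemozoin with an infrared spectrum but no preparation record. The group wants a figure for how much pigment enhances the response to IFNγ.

Before trusting those curves, I need to know the crystal size, and the spectrum cannot tell me. Weight for weight, aggregated nanocrystals stimulate more than parasite-sized crystals. At 50 µg/ml, I could get a threefold boost instead of a twofold one, though those figures rest on one cell line.

So I will book the scanning electron microscope and look for uniform 0.8–1.0 µm crystals. I also want Cu Kα diffraction. After allowing for instrument broadening, the (031) and (131) peaks should be about 0.3° wide at half maximum, while 0.8° means nanocrystals. If the jar fails, I will start again with stirred dissolution, dropwise propionic acid over 20 minutes with stirring to about pH 4, and 18 undisturbed hours at 70°C.

Then I can run old and validated material together, dividing nitrite with crystals plus IFNγ by nitrite with IFNγ alone.

Would the lower figure be closer to nature? I cannot assume so. Sparse evidence suggests lipid-bearing natural pigment can be stronger than synthetic, so I will include some, matched for heme.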